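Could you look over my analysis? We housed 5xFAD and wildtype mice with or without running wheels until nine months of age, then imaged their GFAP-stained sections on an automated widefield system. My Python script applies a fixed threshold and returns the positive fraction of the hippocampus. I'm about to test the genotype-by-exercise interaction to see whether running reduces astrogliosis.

Add one output before fitting the model. Your transgenics will have many plaques, and a low positive fraction could reflect either smaller astrocyte clusters around them or GFAP loss in the surrounding tissue. It can even dip under the wildtype value while clusters remain prominent, so you could mistake loss for benefit.

Have the script label connected components in its existing mask and retain those covering 1400 µm² or more. Divide by the area of one pixel to convert that cutoff. It comes from 40 µm sections at 10×, so try it on a few coded images and settle on a value that rejects most individual astrocytes. Don't split objects or fill holes.

Sum across each mouse's sections, then express both positive and retained area as percentages of outlined area. Do this for the dentate gyrus, CA, stratum lacunosum-moleculare and entire hippocampus. Model and present both outcomes, allowing for litter and multiple tests, because measures and regions can disagree.

Published results vary, and total coverage usually rises, so let your images decide. Look at overlays, vary the settings slightly, and co-stain for amyloid, since running might also change plaque load.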